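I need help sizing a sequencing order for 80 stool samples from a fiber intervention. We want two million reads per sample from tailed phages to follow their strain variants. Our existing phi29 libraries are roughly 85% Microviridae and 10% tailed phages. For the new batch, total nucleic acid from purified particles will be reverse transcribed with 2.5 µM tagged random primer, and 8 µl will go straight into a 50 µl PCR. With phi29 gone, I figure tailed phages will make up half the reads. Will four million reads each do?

Probably not. Your new protocol, a form of sequence-independent single-primer amplification (SISPA), recovers single-stranded DNA viruses without separate second-strand synthesis. Budget for a Microviridae share similar to the present one or somewhat higher.

1. Work out the primer carryover. Its upper limit is the reverse transcription concentration times the transferred volume, divided by the PCR volume. Yours is 2.5 × 8 / 50 = 0.4 µM, a normal working concentration. Reverse transcriptase can copy single-stranded DNA and attach one tag, and leftover primer could attach the other during PCR. This mechanism is unproven, but it means that adding a cleanup could alter your results.

2. Recalculate depth as the target read count divided by the expected fraction. At 10% tailed phages, you need 20 million reads per sample. If they slipped to 2%, you would need 100 million. Your proposed order would give only 400,000 or 80,000 useful reads.

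3. Pilot several extracts that already have phi29 data before ordering. Experience across labs is mixed, so the prediction needs checking in your hands. Compare within donors, since people generally differ more than enriched workflows do.

4. Map the pilot reads to your assemblies combined with a gut virus catalog and RNA virus references. Tabulate by family and genome type, then repeat without Microviridae and Caudoviricetes to reveal smaller changes. For the order, use tailed phage reads as a fraction of all raw reads.

5. Reconsider the preparation. SISPA may give more viral reads, while phi29 may give longer contigs and less ribosomal contamination. Since your targets are double-stranded, try a standard unamplified library if you have enough DNA. It underrepresents single-stranded genomes, which suits your purpose.

6. If you also intend to report abundance, run qPCR on unamplified extract or include known single- and double-stranded spike-ins. The two amplifications could agree because they share a bias.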